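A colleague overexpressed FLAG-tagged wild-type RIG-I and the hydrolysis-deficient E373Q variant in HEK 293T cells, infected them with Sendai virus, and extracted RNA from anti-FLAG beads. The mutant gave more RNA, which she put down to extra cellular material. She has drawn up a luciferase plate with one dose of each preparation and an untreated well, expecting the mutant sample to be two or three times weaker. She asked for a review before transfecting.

RIG-I needs ATP hydrolysis to let go of host duplexes. E373Q apparently stays stuck on abundant RNA, especially 28S rRNA, leaving little protein for viral ligands. Her forecast assumes that viral capture is unchanged, so it is too mild. She should expect clear stimulation from the wild-type sample and a signal near background from the mutant.

The plate must therefore define background well. She should add RNA from irrelevant-protein and RNA-binding-mutant pulldowns of infected cells, transfect equal masses near 250 ng per well in a 24-well plate, and titrate the wild-type preparation. After subtracting background, she can read off the wild-type mass that matches the mutant signal and divide it by the mutant mass transfected. Multiplying this by the mutant-to-wild-type ratio of RNA yield per recovered protein gives about one for simple dilution, and much less if stimulatory RNA was lost. A background reading supports only an upper bound.

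Because competition is an inferred explanation, she should also quantify viral RNA in inputs and pulldowns, and mix the preparations to check for reporter inhibition.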